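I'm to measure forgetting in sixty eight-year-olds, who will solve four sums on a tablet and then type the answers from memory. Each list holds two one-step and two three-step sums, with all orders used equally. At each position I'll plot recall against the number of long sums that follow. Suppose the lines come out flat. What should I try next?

Before recruiting more children, I should ask whether my delay groups contain the same sorts of item. Anything else that lifts a score will favour whichever group has most of it. A bacterial genome can seem enriched in guanine-rich motifs merely because it has guanine-rich patches that its fully shuffled comparison lacks.

What is unevenly spread in my lists? With only two long sums available, an answer followed by both must come from a short one. And children remember short-sum answers better, even with position balanced, though an answer's own sum adds nothing to its wait. Perhaps intermediate totals compete, but that's untested. My longest delays get my easiest answers, so flat lines could conceal real forgetting.

Next, then, I'd estimate the long-sum cost separately. I'll build lists with zero to four long sums, choosing each length independently. I'll fit a logistic model with child, position, session, own length and number of later long sums. If both a long own sum and later long sums lower recall, that points to masking in my original lists.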